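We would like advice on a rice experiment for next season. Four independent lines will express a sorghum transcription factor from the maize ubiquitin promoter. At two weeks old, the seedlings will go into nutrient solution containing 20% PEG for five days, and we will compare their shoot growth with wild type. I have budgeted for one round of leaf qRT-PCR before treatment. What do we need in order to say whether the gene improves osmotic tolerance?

Move that qRT-PCR into the treatment period and include both PEG-treated and untreated plants. A sample taken beforehand cannot tell you whether the transcript is there when the seedlings need it. In Arabidopsis, the willow gene SmAP2-17 driven by 35S loses much of its transcript under salt, which probably obscures its benefit. Your host, promoter and stress are different, so take that as a reason to check expression in your system.

Grow all four lines and wild type in both solutions, with three biological replicates each. Collect leaves of the same age while the growth assay is running, at its full PEG dose. Choose reference genes that PEG does not shift, and subtract their mean Ct from the transgene Ct to obtain ΔCt. Retention is then 2^−(ΔCt with PEG − ΔCt without PEG). A value close to one means expression has held.

Report retention alongside shoot growth. A decline across lines that exceeds replicate scatter leaves a negative result undecided. Base your verdict on lines that keep their transcript, beginning with those that have the lowest ΔCt in PEG.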